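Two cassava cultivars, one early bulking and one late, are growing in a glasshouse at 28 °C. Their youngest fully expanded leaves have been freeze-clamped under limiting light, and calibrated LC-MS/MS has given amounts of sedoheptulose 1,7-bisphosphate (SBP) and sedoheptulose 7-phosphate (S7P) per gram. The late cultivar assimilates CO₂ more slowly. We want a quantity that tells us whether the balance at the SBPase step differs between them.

One would normally divide total SBP by total S7P, but this counts everything in each peak as a participant in photosynthesis. Roughly half of cassava's SBP signal, and more of maize's, may be an inactive pool or a look-alike compound.

Write the measured total as T = A + U, with A active and U uninvolved. Standards calibrate T but cannot divide it.

Now supply ¹³CO₂ under growth conditions, sampling for an hour to locate the plateau. Assume that every active molecule acquires label while U acquires none. The wholly unlabelled fraction, corrected for natural abundance, is then m₀ = U/T. Hence A = T × f, where f = 1 − m₀, and:

Active ratio = (SBP × f_SBP)/(S7P × f_S7P).

The assumption is reasoned rather than proven, so check it. Enrichment of a seven-carbon compound is E = Σ(i × mᵢ)/7, where mᵢ is the fraction with i labelled carbons. Since U only dilutes the label, E divided by the enrichment of well-labelled intermediates should approximate f.

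Nothing guarantees equal f in the two cultivars, so measure each, and report raw and active ratios. Neither establishes flux control.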